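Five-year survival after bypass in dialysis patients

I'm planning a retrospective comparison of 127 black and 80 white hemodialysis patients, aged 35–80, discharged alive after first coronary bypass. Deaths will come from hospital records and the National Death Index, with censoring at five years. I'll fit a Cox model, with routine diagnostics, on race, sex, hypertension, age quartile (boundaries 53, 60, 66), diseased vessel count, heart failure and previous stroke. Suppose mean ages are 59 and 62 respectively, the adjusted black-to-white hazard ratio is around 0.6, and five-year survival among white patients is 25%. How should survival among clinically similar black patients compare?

A Cox model treats one group's death rate as a constant multiple of the other's, with the other covariates held equal. Since survival is the exponential of minus the cumulative hazard, multiplying the hazard by 0.6 raises the surviving fraction to the power 0.6.

Quartiles hold age only approximately equal, so could the younger black group keep an age advantage within each band? The whole gap is three years. At roughly 3–5% more hazard per year, that would produce a hazard ratio of about 0.86–0.92 with no age adjustment at all. Quartiles should remove most of the gap, probably leaving under a year, which might move 0.60 to about 0.62. Explaining the whole association would take a difference of a decade or more within bands, and your middle bands are only six or seven years wide. The grouping won't change the conclusion.

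Taking 25% as the survival of the white patients being compared, the calculation is 0.25^0.6, or about 0.44. Clinically similar black patients should therefore have **five-year survival of roughly 44%, against 25%**, an advantage of about 19 percentage points. With 207 patients and roughly 130 deaths, the 95% interval on the hazard ratio would be around 0.4–0.9, corresponding to survival of about 30–57%, so you would be surer of the advantage than of its exact size.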